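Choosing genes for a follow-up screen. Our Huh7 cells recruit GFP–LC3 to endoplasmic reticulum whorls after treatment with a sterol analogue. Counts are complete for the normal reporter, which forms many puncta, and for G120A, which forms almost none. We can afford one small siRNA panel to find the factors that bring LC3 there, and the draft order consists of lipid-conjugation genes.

Ordering now could commit the whole budget to machinery that recruitment does not need. G120A may have stayed diffuse only because the cells' own lipidated LC3 took precedence. Evidence for that effect is limited, so let these steps choose the panel.

1. Obtain matched ATG5-knockout cells and verify that chloroquine produces no LC3-II. This establishes that the possible competitor is gone.
2. Introduce each reporter separately into both lines, because the mutant's ability to bind may show only in the knockout.
3. Apply vehicle, analogue or two hours of starvation. Starvation checks the system and should affect only parental GFP–LC3.
4. Subtract the matching vehicle count from every treated count, since knockout p62 aggregates can resemble recruitment.
5. Check that whorls still form and that any puncta lie on them. Losing the structure would mimic losing recruitment.
6. If both reporters reach knockout whorls, confirm that the analogue increases saponin-resistant endogenous LC3-I, then redirect the panel toward candidate LC3-binding proteins. If only parental GFP–LC3 responds, keep the conjugation panel. If only the normal reporter responds in knockouts, investigate remaining lipidation before ordering.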